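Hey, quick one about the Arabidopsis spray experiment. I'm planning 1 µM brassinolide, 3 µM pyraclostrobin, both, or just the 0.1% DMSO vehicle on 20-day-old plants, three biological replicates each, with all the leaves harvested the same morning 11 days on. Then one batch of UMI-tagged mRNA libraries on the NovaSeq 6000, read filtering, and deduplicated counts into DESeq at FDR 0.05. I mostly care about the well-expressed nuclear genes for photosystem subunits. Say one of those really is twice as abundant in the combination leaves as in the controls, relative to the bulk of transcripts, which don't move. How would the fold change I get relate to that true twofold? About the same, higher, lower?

The transcript starts at twice its control share of leaf RNA. Extraction loses some, and poly(A) capture leaves behind most ribosomal and chloroplast RNA, but nuclear photosystem messages are polyadenylated and carry through. Reverse transcription, fragmentation and filtering then favour some sequences over others. To distort the fold change, these losses would have to differ between treatments for the same transcript. With one harvest and one library batch, they should largely cancel. Reads discarded as ambiguous between similar paralogues likewise remove about the same fraction from both groups.

PCR amplifies molecules unevenly, which deduplication largely corrects. For an abundant transcript, however, different molecules can share a UMI and be wrongly merged, compressing the ratio. This becomes serious only when molecule numbers approach the available combinations of tag and mapping position. As a rough example, 20,000 versus 40,000 molecules drawing on a million ten-base tags would lose about 1% and 2%, giving 1.98-fold. Substantial compression would need very short tags with little positional diversity, and nothing here suggests that.

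Finally, DESeq scales libraries using the bulk of genes, which are stipulated not to move, so that reference is sound. High counts also mean little counting noise and little fold-change shrinkage, if shrinkage is applied.

The measured change should be about the same as the true one: roughly twofold, or a log2 fold change near 1. Biological variation will scatter the estimate to either side and determine whether it passes FDR 0.05, but no appreciable systematic shift is expected.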